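A response that builds slowly looks feeble if we measure it on a timetable meant for fast ones. In rats, certain antibody-linked cancer drugs seem to spare the bone marrow after one dose, yet deplete it after four weekly doses. The injury probably accumulates, and the usual screen ends too soon.

Likewise, some mouse pancreatic tumours barely show on CT an hour after a liver contrast agent is injected, but are patchily bright the next day, for unknown reasons. In both cases, we risk mistaking the beginning of an effect for the whole.

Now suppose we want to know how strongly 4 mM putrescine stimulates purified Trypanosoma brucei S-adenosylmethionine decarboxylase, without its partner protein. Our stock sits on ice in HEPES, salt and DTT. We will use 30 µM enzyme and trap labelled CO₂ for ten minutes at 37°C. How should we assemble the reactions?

Notice that we are giving a treatment only minutes to show its full effect. Any change still under way will be counted short. Here putrescine is the injection and our assay is the early scan, so starting with enzyme straight from the stock would understate stimulation.

Even at millimolar putrescine, this enzyme appears to activate slowly, though the reason is unproven. So leave out the substrate, give one arm 4 mM putrescine and the other buffer, and hold both, capped, at 37°C for two hours. That reportedly gives full activation without changing basal activity. Then start with a little prewarmed substrate, keeping putrescine constant, and divide the blank-corrected stimulated rate by the basal one.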